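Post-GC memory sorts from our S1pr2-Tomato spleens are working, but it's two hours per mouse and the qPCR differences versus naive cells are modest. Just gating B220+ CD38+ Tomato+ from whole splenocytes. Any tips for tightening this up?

I'd enrich magnetically before sorting and add a few exclusion markers. Most of your two hours goes on unwanted cells, and your current gate can admit GC cells, early plasmablasts and naive cells stuck to Tomato+ cells. The driver also labels activated B cells that become memory without entering a GC, even with late tamoxifen. These are closer to naive cells and could be half your labeled memory. That said, resting memory and naive B cells are transcriptionally similar, so modest differences may be real.

For speed, deplete with biotinylated antibodies against CD3, Ter119, Gr-1 and IgD, followed by streptavidin beads. IgD makes the biggest difference because naive B cells are about half the spleen, and removing them should bring the sort down to roughly 15 to 30 minutes. Set aside a few percent of the spleen first for your naive comparison. You will lose IgD+ memory cells, so if those matter, use a pan-B negative selection kit and accept about a twofold saving. Check the discarded fraction once for lost memory cells.

For purity, gate live cells and strict singlets, then B220+ CD138- Tomato-bright CD38-high GL7- cells. GL7 is the most useful addition, since labeled GC cells can greatly outnumber memory. Sort naive cells from the same mouse as Tomato- IgD-high CD23+ CD38+ GL7-, because Tomato-negative alone includes marginal zone and unlabeled memory cells. Use purity mode and reanalyze an aliquot, aiming for at least 95%. Tomato-negative IgD-high cells there would point to naive contamination diluting your differences.

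For qPCR, keep everything cold and sort equal numbers, say 1,000 to 2,000 cells, directly into lysis buffer. Normalize to two reference genes and compare within each mouse. Nt5e, Cd80 and Pdcd1lg2 should be higher in memory, while substantial Aicda or Prdm1 suggests GC or plasmablast contamination.

The GC-independent share varies and may be small in your spleens, so check once without IgD depletion. Split memory into IgM+ and switched cells, or take the CD80+ PD-L2+ subset, and compare your genes and V gene mutations. Switched cells are predominantly GC-derived, but that gate can lose half of post-GC memory, so limit conclusions to that subset. Separating unswitched cells by origin takes a division reporter such as H2B-mCherry, with ZsGreen replacing Tomato. If purity is good, the positive controls separate and differences stay modest in switched cells, believe them.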